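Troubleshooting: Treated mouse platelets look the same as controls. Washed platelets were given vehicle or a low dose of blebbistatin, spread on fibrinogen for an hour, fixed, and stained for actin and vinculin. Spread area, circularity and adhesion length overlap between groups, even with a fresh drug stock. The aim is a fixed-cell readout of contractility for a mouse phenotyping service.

Mild myosin inhibition can loosen molecular packing while leaving these dimensions almost unchanged, so measure inside the structures. With STED, divide background-subtracted phalloidin intensity, integrated across each bundle, by bundle width, and record median myosin IIA cluster intensity. Expect both to fall. With STORM, cluster vinculin localisations inside adhesions using DBSCAN, then calculate cluster area and localisations per unit cluster area. Expect larger, sparser clusters. Stain and image each animal's conditions together with identical settings. The evidence is limited and packing reflects force indirectly, so validate your mouse assay on micropost arrays.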